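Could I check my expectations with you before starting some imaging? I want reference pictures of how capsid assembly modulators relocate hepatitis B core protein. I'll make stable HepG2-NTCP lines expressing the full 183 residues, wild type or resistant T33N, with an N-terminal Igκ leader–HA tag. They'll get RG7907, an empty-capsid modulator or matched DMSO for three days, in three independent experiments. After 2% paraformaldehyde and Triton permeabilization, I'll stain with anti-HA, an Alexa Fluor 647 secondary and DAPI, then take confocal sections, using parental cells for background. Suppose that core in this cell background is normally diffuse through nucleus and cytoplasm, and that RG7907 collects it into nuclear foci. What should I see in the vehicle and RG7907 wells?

Let's start with where our expectation comes from. Diffuse core that gathers into nuclear foci describes protein made on free ribosomes. It folds and dimerizes in the cytosol, where its arginine-rich tail can reach the nuclear import machinery. Does our construct share those properties?

We might first suspect HA of shifting the balance between nucleus and cytoplasm. But it has only nine residues and no targeting signal, so any effect should be modest and is unlikely to abolish the drug response.

The Igκ leader is a much bigger change, because it is a signal peptide. As it emerges from the ribosome, it directs the chain into the endoplasmic reticulum and is cleaved off. We are left with HA-core in the lumen, separated by a membrane from the import machinery. The virus does something similar with precore, whose signal peptide routes nearly the same sequence towards secretion as HBeAg. A little of our protein might escape targeting or return to the cytosol, but we would need a substantial pool to reproduce the normal picture, and this leader is efficient. Triton will expose the luminal protein, so we could get convincing staining of the wrong compartment.

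In vehicle wells, then, we should expect reticular cytoplasmic and perinuclear Golgi-like staining with largely dark nuclei, perhaps faint if much is secreted. RG7907 wells will probably look similar, without the characteristic nuclear foci. Any luminal clumps would not represent normal relocation, and T33N may look just like wild type, telling us little about resistance.

Before making lines, we should remove the leader and use HA-core, or untagged core with an anti-core antibody. A quick transient transfection comparing those two will also check the tag. We should then see diffuse staining with vehicle, nuclear foci with RG7907 in wild type, and largely unchanged T33N.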